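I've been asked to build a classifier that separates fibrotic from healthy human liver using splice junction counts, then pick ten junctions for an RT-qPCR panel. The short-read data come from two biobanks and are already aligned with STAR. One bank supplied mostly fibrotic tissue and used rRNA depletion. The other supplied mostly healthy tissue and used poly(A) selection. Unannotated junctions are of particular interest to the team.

My feature table has to be trustworthy before I fit anything. Depleted libraries carry more intronic repeat RNA, and STAR sometimes explains a mismatched repeat read by inventing a splice to a similar copy nearby. Those junctions would be enriched in my fibrotic samples. They could have proper motifs and solid overhangs, and they would recur reliably enough to survive cross-validation. I could end up designing primers for splices that never happen.

I'll therefore start with EASTR on every sample and on the annotation. It compares the 100 bases around the donor with those around the acceptor, and for similar pairs it checks genomic copy number and whether the supposedly spliced sequence occurs contiguously. I'll discard alignments at flagged junctions and rebuild the count matrix.

Next I'll compare flagged fractions by bank and diagnosis, and verify that the discarded junctions are mostly unannotated with low SpliceAI scores. Library preparation will still be confounded with disease, so I must also test markers within each bank. The screen is only computational evidence, so my final ten need their amplicons sequenced.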